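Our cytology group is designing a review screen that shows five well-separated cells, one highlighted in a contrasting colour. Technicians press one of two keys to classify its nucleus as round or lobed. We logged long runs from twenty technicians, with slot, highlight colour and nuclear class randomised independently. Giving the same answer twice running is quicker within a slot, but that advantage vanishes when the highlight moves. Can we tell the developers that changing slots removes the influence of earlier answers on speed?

Hold that advice until you have looked further back. Moving the highlight could remove the last answer's influence while leaving a benefit from answers given two or more screens earlier. This possibility rests on little evidence, but your logs can test it.

Using the unfiltered sequences, score answer and colour agreement with each of the last eight screens as +0.5 or −0.5. Note whether the current slot was then highlighted, unhighlighted or empty. Enter everything in one mixed regression of decision time, including answer-by-slot-history interactions and technician-varying effects.

Decide beforehand what saving matters and which older lags to average. Estimate the across-slot benefit for the last screen and for that window, and test the difference. Your claim holds only if both estimates rule out that saving.

To learn whether spacing matters, replace the answer terms with a sum of agreement scores, each multiplied by λ^(lag−1) and a spatial weight. Try equal weights, same-slot-only weights and exp(−distance/σ). Estimate retention λ and range σ per technician by maximum likelihood, then compare AIC. Before recommending a layout, confirm that the preferred model predicts reserved runs and follows the observed benefit at each lag.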